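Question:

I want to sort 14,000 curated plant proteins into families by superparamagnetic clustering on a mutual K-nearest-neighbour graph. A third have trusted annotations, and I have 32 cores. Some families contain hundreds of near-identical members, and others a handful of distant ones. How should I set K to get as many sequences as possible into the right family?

Best answer: You have dense and sparse groups sharing one connection rule. Making it generous enough for the sparse ones also adds links to the dense ones, which probably smears their boundaries. A small K will strand your distant proteins, but a huge one risks muddling your easy families.

When everything is reclustered at much larger K, most additional mistakes can be in sequences that were clustered before, with the new arrivals mainly correct. That breakdown isn't widely tested, so check it on your annotated third.

Use several values in turn. Cluster at K=2, scanning temperature until everything melts, and freeze the leaf clusters. Reduce each to the member with the smallest summed distance to the others. Cluster those with the leftovers at K=6, then likewise at 20, 64 and all neighbours. Keep earliest assignments, and stop when the additions become too inaccurate.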